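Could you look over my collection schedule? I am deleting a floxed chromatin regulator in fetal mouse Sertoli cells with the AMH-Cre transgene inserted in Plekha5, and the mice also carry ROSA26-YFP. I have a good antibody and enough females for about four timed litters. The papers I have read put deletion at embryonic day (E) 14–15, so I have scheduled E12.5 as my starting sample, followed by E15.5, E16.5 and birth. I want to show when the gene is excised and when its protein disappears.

A published deletion date tells you only that recombination had happened by the stage someone examined. It also depends on assay sensitivity, and leftover RNA and protein outlast excision. This driver can label essentially all Sertoli cells by E12.5, with the target protein disappearing about a day later, so your schedule could miss both events.

1. Move your collections to E11.5, E12.5 and E13.5. The sample before E12.5 matters most, because you cannot document onset without an unlabeled stage. Keep the fourth litter for E14.5, to confirm loss or catch a more stable protein.
2. Sex the E11.5 embryos by PCR, since cords have not yet formed.
3. Include embryos carrying Cre and the reporter with wild-type target alleles, which show labeling without knockout effects.
4. Stain for YFP, your protein and a Sertoli marker that does not depend on it. GATA4 or WT1 can serve, but both label other somatic cells, so use position within cords once these exist. Exclude the PAX8-positive rete testis, where the driver is inactive.
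5. For each embryo, divide YFP-positive Sertoli cells by all Sertoli cells. Then divide YFP-positive cells lacking the protein by all YFP-positive cells. Neighboring cells that express the protein provide a staining control.
6. Confirm excision by PCR on sorted fetal YFP-positive cells. Protein remaining at E12.5 does not imply failure. Newborn tissue can mislead because recombined cells may have died by then.
7. Report each transition as an interval between stages. If your earliest sample is fully labeled, write that recombination occurred by that stage.

The early timing rests on limited evidence, and results from other labs are mixed. E11.5 is not a proven negative, and the lag may differ for your allele and protein, so let your own series establish both.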